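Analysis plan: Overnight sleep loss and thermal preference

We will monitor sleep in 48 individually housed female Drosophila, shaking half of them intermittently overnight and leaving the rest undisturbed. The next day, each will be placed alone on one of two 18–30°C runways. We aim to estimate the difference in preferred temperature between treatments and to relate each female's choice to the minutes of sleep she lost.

The outcome will be one temperature reading taken three minutes after entry, when single flies have settled. Twenty-minute trials would add little while creating a queue in which preference rises and recovery sleep erases the effect.

Allowing two minutes for handling, all 48 fit within two hours. We will alternate treatments and stagger shaking to match recovery time, then compare means and regress preference on sleep lost.

Because evidence for this duration is sparse, we will first check it against 10 and 20 minutes, lengthening it only for drift that matters against 1–2°C.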